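**When a validation looks poor**

A model with four attracting points might seem to show that memories of dot positions drift toward four places in a picture. But the analyst chose that count. If there are more regions, the fit merges them and misplaces its points. Passing each person's response on to another person, repeatedly, reveals the fuller pattern.

Brain spectra can mislead similarly. The chemical GABA is measured by fitting a list of known signal shapes. Leave large background molecules off the list, and the GABA shape can widen, probably taking in their signal and overstating the amount.

In both cases, the estimates accommodate a structure that nobody tested.

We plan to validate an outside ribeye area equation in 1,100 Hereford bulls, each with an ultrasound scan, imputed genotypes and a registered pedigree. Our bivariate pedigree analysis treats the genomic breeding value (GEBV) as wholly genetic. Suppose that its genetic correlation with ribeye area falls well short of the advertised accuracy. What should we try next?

"Wholly genetic" is our preset count, and the residual is our missing signal shape. Noise must enter the genetic variance, much as background probably enters GABA. Theory predicts a correlation about 30% too small at a GEBV heritability of 0.5, enough to make us discard a useful equation. An omitted positive residual covariance should act the other way, so refitting may not raise the figure.

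Although a GEBV is fully heritable in principle, its estimated heritability can be as low as 0.4 in such data, probably owing to genotype and pedigree errors. Before replacing the equation:

1. Fit the GEBV alone with animal and residual terms.
2. If heritability is clearly below one, audit parentage, sample identity and imputation.
3. Refit jointly, estimating both residual variances and their covariance, since the bulls have both records. Start the GEBV residual at no less than 5% of its variance.
4. Keep this model unless that residual converges to zero, and report accuracy and GEBV heritability with standard errors.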